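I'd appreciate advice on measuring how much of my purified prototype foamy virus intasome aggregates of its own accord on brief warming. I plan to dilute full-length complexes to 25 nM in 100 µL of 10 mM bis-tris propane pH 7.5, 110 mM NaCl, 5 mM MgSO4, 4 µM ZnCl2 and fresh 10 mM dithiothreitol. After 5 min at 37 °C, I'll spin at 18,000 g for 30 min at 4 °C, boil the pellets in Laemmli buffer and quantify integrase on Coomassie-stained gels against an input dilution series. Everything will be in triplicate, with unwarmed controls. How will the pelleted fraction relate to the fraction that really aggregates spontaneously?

Suppose I found a convincing pellet, with little in the unwarmed control, and it turned out not to be spontaneous aggregation. I would look for something present in every tube that acts faster when warm. Zinc is a candidate because it can bridge proteins through histidines and cysteines, and 4 µM is a 160-fold excess over intasomes. But there is also 10 mM fresh DTT, a good zinc chelator, in 2,500-fold excess over the metal. At pH 7.5, free zinc should be in roughly the nanomolar range or below, far short of the micromolar levels usually needed for nonspecific bridging. Five minutes of warming will not exhaust the DTT, so I think zinc is an unlikely cause.

I would next consider whether the pellet band really came from a pellet. With four integrase subunits of about 44 kDa, each reaction contains roughly 0.45 µg of protein. Some could stick to the tube and be released by boiling in Laemmli buffer. That could matter for a faint band, but is less likely to explain a large increase after brief warming, especially in low-binding tubes, as the unwarmed samples share the same plastic and long spin. The amount is also sufficient for a sensitive Coomassie stain if the whole pellet is loaded, although fractions below roughly 10% will be hard to quantify.

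Finally, I ask whether the spin sorts the material properly. Individual intasomes will barely sediment, whereas large aggregates will pellet readily. Small clusters or aggregates that dissolve on cooling would be missed, but I see no particular reason for those to dominate in this low-salt buffer.

I expect the pelleted fraction to be a reasonable measure of spontaneous aggregation into sedimentable material in this buffer, perhaps slightly low because small clusters escape. I would report both warmed and unwarmed fractions, with their difference giving the aggregation attributable to the five minutes at 37 °C.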